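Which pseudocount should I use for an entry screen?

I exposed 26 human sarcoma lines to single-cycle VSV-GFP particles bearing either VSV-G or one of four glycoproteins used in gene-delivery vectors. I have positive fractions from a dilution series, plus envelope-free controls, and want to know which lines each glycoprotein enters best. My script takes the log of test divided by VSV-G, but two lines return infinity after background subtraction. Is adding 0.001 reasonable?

Accepted answer: A pseudocount would let an arbitrary constant decide your top hits. Infinity means that you have test signal without VSV-G signal. If that test signal reproducibly clears the line's envelope-free background, the VSV core works there and the likely obstacle is VSV-G-mediated entry. Both lines then belong in your analysis.

The denominator is what has to change. It contains VSV-G's own entry efficiency, so your finite ratios may be distorted as well.

For each glycoprotein, VSV-G included:

1. Pick a dilution below saturation and transform the positive fraction with m = −ln(1 − p).
2. Compute T = (m − m_background)/v, with v being the volume of stock added.
3. Provided cell numbers match, report log10(T_line/T_reference), where the reference is a fixed susceptible line given that same stock.
4. Where nothing is detected, report the detection limit as an upper bound.

Reread the two VSV-G negatives at around 72 hours in case they are delayed. Selective resistance has been inferred in only a few lines, so use an independent entry assay before claiming a mechanism.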